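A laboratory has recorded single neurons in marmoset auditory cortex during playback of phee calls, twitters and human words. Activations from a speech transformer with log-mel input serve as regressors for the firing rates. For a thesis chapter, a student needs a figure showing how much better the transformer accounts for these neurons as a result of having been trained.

**1. Which network should stand for "untrained," and why?**

Use a new instance with default initialization, repeated across seeds. Preserve fixed preprocessing, and leave out all trained weights and normalization statistics. A shuffled copy looks well matched, yet it can discard stimulus information that the new instance would carry forward. Its low score would enlarge the apparent effect of training. The size of this penalty is not well established and depends on the sounds, so measure it separately for calls and words if you use both controls.

**2. What must be checked before drawing the figure?**

Predict firing from the transformer's own log-mel input, with the same regression and time lags. The first untrained layers should do roughly as well. If they do much worse, distrust the control and search for units that are silent or saturated.

**3. What belongs in the figure?**

Plot trained minus re-initialized scores. Also show a strong spectrogram baseline, picked on validation data from options that include a cochleagram and log-mel. A small gain is plausible because the transformer already starts from a spectrogram.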